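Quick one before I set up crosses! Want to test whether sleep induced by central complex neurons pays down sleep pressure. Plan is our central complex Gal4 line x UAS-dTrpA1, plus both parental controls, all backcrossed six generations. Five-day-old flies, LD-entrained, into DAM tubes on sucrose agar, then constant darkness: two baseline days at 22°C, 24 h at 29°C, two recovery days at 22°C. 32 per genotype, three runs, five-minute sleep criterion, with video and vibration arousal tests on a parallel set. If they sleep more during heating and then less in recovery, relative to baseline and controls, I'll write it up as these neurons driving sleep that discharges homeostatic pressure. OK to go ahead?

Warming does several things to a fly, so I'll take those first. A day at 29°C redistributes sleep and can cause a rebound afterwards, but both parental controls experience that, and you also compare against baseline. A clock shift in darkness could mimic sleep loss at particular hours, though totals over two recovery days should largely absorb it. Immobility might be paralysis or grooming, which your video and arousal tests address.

Next I ask where dTrpA1 will be expressed. Warming reaches the whole fly, and many central complex drivers also label ventral nerve cord neurons. Your reading assumes that one population causes both phases. Yet the brain cells might induce sleep while cord cells independently cause later restlessness, giving an apparent rebound that passes all your controls. Even proving that the sleep comes from the brain would not assign the drop to it.

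I would add crosses carrying tsh-Gal80 to block cord expression, with matching controls, and verify with GFP that the cord goes dark while the target stays labelled. Compare each phase with and without Gal80. Similar induction with no subsequent drop would implicate tsh-expressing cells, probably in the cord. Keep homeostasis as a candidate explanation only if both phases persist.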